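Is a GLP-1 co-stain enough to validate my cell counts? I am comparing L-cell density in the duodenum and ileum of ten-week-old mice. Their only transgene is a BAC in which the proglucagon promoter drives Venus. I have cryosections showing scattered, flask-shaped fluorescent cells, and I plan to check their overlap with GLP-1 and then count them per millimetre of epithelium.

Your Venus comes straight from the proglucagon promoter, so it reports current expression, and your plan is sound. Extra mesenchymal stains and lamina propria scoring are needed with BAC proglucagon-Cre, where permanent recombination also marks hormone-negative cells in villus cores after birth. Your mice have no Cre, and the direct reporter is not known to label that population.

Go ahead with the co-stain. Divide double-positive cells by all GLP-1 cells for coverage and by all Venus cells for specificity. Then compare densities in well-oriented sections, treating each mouse as one replicate.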